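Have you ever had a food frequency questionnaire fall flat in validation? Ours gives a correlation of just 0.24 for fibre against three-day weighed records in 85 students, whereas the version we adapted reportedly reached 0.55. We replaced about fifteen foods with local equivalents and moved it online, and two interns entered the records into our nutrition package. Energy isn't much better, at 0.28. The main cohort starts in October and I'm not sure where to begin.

I haven't run a validation myself, but I'd begin by auditing the data, because weak results for both fibre and energy could come from a shared entry or scoring problem. Plot questionnaire against records for each, coloured by intern, and compare Spearman with Pearson. A much higher Spearman points to a few extreme values. Check that participant IDs match, then trace the ten worst disagreements back to the originals.

In the records, look for cooked rice, pasta or pulses entered as dry, grams entered as servings, and local foods with missing fibre values counted as zero. Screen all 85 for implausible food weights, since 80 g of bread typed as 800 inflates both fibre and energy. Correct only what you can verify, and report correlations before and after. Have both interns independently enter the same ten records. If they disagree, set coding rules and recode the affected foods.

Next, complete the online questionnaire yourself and score it by hand. Check that frequency options convert correctly to daily amounts, that skipped items are distinguishable from "never", and that the fifteen new foods have their own portions and nutrient values. These faults can usually be fixed by rescoring.

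If the data are clean, check how the 0.55 was calculated. Published figures are often energy-adjusted and corrected for day-to-day variation, which is considerable over three days. Apply the same methods, using your individual days to estimate that variation. Your 0.24 has a 95% interval of roughly 0.03 to 0.43, and energy often validates poorly even in useful questionnaires, so the real gap may be modest.

Finally, rank the fibre sources in the records and see whether the questionnaire covers the foods supplying 80 to 90% of intake. Add any that are missing, and watch five to ten students complete it aloud on their phones. Test any revision in fresh participants.

An adjusted correlation of around 0.4 to 0.5 is generally considered usable for ranking people. If you can't reach that by October, launch with the best version and collect repeated 24-hour recalls from 100 to 200 cohort members for calibration, or from everyone if fibre is your main exposure.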